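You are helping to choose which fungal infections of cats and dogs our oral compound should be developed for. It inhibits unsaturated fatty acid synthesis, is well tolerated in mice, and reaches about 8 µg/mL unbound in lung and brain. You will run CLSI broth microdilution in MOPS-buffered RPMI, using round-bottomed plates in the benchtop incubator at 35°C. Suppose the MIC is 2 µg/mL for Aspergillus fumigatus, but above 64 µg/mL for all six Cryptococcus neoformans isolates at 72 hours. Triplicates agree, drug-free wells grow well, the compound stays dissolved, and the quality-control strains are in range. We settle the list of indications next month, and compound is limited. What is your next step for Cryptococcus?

An MIC above 64 µg/mL is more than eight times the unbound tissue exposure, and six isolates agree. With good growth and quality control in range, repeating the same assay would spend compound and teach us little. What matters is whether the wells represent the infected animal.

The compound stays dissolved, so precipitation is excluded. It could adsorb to plastic or decay, but it inhibits Aspergillus in the same plates and medium, and one extra day seems unlikely to explain a gap of more than thirtyfold. Once at the yeast, it could be excluded, pumped out or poorly bound by the target. Any of these would be real resistance, and that remains quite plausible.

The fatty acids it blocks could be replaced from outside, but defined RPMI supplies essentially none. Host lipids would, if anything, make the drug look worse. The two degrees between the incubator and standard 37°C culture are also an unconvincing explanation alone.

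Further upstream, those fatty acids are built using bicarbonate, which comes from carbon dioxide. A benchtop incubator supplies room air at about 0.04%, whereas lung and brain are near 5%. MOPS holds the pH but does not replace that gas. For Cryptococcus, host-level carbon dioxide affects lipid supply and capsule formation, and it is a stress that calls for membrane adaptation. A cell that tolerates partial loss of unsaturated lipids in air might therefore fail to tolerate it in tissue. This is only a mechanistic expectation, but it bears directly on this target and is cheap to test.

Before dropping Cryptococcus, I would run one small paired microdilution of the six isolates in air and 5% carbon dioxide, keeping both at 35°C. I would confirm that the gassed medium holds its pH and that its drug-free wells grow adequately. The indication stays only if MICs fall comfortably below 8 µg/mL, ideally to about 2. I am unsure that they will, but confident that this three-day comparison is worth the compound before next month's decision.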